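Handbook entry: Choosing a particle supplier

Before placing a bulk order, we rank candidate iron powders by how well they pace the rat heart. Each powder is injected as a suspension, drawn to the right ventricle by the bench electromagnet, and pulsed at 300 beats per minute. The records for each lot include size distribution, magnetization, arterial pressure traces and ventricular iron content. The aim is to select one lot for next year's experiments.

1. Check each run's current program first. Holding currents and brief pauses retain iron yet nearly eliminate pacing, so they can make every lot look useless.
2. Repeat such runs with steady collection followed by 40 ms pulses and 160 ms field-free gaps. The powder seems to need that release to strike the wall anew.
3. Rank lots by synchronized pressure beats. Retained iron is a misleading score, because effective pacing entails some washout.
4. Confirm the timing with a reference lot, since few alternatives have been explored.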